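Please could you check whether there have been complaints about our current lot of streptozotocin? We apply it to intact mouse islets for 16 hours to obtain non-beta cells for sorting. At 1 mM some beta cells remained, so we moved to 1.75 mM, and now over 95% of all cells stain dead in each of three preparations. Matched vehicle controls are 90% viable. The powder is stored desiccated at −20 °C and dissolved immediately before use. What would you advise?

I can't check complaint records, but the supplier's technical support can if you give them the lot number. My best bet, though, is that 1.75 mM for 16 hours is too harsh. Streptozotocin's selectivity is narrow in intact mouse islets: over 16 hours, about 1 mM mainly kills beta cells, but 1.5 mM can kill nearly everything, non-beta cells included. Your healthy controls and careful handling point the same way, and degraded powder would kill less. If the lot changed when the dose did, compare old and new side by side, since potency can vary.

The exact window may differ in your hands, so I'd split one preparation between vehicle and 0.5, 1, 1.25 and 1.5 mM. Wash half of each group after about an hour and let it recover overnight, leaving the rest for your usual 16 hours. Keep glucose and the time from dissolving to dosing constant. Choose a condition that depletes beta cells while keeping the absolute number of live non-beta cells recovered per islet close to vehicle, using counting beads and a fixable viability dye with insulin and glucagon staining. The percentage dead can mislead here, because mouse islets are roughly 70 to 80% beta cells, so even perfect ablation would leave most cells dead.

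Stain a few islets before dispersal as well. If they are disintegrating or dead throughout, lower the dose. If the outer rim, where mouse non-beta cells sit, is alive then but few cells survive dispersal, handling is finishing off injured cells. In that case, shorten the digestion, triturate gently, and add DNase to stop clumping.

There may be no dose that removes every beta cell and spares the rest. Since you're sorting anyway, the practical fallback is to return to 1 mM and gate out the remaining beta cells by their higher scatter and flavin autofluorescence, checking purity by insulin staining.

Better still, unless the injury is part of your question, skip streptozotocin and sort untreated islets the same way, or use a reporter line if you need high purity. That should give you more cells and avoid DNA damage responses in the survivors, which matters particularly for expression or functional work.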